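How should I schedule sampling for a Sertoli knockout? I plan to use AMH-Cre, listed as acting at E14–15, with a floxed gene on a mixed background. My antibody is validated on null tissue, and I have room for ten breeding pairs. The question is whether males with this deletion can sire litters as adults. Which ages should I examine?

**Best answer:** Antibody specificity is the obvious concern, and your null tissue settles it.

You are borrowing a start date, and borrowed dates only establish that something has happened by then. It may have started before anyone looked, which misleads people who assign an effect to a particular stage. Your outcome, though, is adult fertility. Whichever fetal day deletion begins, those males either sire litters or don't.

AMH-Cre can indeed label essentially all Sertoli cells with a ROSA26 reporter by E12.5, with protein loss about a day later. Labs report mixed results, so a claim about onset would need checking with samples from before E12.5. You are making no such claim, so use the ordinary schedule. From about eight weeks, pair mutants and control littermates with fertile females, record plugs and litters, and then examine the testes by histology and staining.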